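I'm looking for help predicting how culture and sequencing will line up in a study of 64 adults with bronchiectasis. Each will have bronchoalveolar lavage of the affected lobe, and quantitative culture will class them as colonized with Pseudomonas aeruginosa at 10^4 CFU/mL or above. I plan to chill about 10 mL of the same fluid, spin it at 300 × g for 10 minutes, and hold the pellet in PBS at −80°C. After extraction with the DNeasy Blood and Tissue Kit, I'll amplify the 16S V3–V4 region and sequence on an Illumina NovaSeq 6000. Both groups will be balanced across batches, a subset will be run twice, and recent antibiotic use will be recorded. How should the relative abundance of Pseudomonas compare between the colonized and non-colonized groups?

My first thought is that culture samples the whole fluid, whereas sequencing will see only a gentle pellet. A spin at 300 × g mainly collects host cells, and I roughly estimate that single bacteria settle only about a centimetre in ten minutes. Most free bacteria will therefore be discarded. Could that erase the difference between groups? It would have to remove Pseudomonas almost completely, or much more efficiently than everything else. In bronchiectasis, however, much of it sits in aggregates, in mucus or with neutrophils, all of which can pellet. Other free bacteria are lost too, and a shared loss cancels in a relative abundance. Even at the culture threshold, 10 mL contains 100,000 CFU, so recovering a tenth leaves about 10,000, and many colonized patients will have far more. I expect some distortion of the proportions, with the direction preserved.

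I also wonder about reagent DNA, since Pseudomonas is a familiar kit contaminant. To hide the contrast, that background would have to rival the bacterial DNA in the colonized samples. It plausibly contributes tens to thousands of copies, while lavage from a diseased lobe usually supplies far more. It could account for some reads in sparse samples, so I would sequence extraction blanks before interpreting traces. With balanced batches, it is unlikely to create or abolish a large group difference.

I therefore expect Pseudomonas relative abundance to be clearly higher in the colonized group, often tens of percent and sometimes dominant, against absent or low levels in most non-colonized patients. Some overlap is natural, because sequencing detects organisms below the culture threshold and those suppressed by antibiotics, while a colonized airway may be dominated by something else. The groups should line up well with culture, although read percentages will track individual CFU counts only loosely.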